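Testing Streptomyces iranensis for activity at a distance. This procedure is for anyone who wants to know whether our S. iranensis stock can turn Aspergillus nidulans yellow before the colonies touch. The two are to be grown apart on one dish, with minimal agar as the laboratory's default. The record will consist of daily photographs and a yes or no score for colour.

S. iranensis does induce this pigment, but a pale plate could mislead you. With Streptomyces rapamycinicus, the colour is plain in thin mycelium on nutrient-free agar and seems much less visible in dense growth on minimal agar. That advantage is not established for S. iranensis, so compare both formats.

1. Pour agar containing only 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre, so that outgrowth stays thin.
2. Cut two opposing 15 mm wells. Fill the fungal well with suitably supplemented Aspergillus minimal agar and the bacterial well with M79 agar, so that each partner has food.
3. Inoculate each with 1 µL of spores, at 5 × 10⁶/mL for the fungus and 5 × 10⁸/mL for the bacterium.
4. Prepare replicates of these and of the default plates. Give both formats fungus-only controls to reveal colour caused by the medium.
5. Incubate for seven days at 30°C, scoring before the colonies meet to avoid counting contact effects.
6. Switch if only the plug plates show induction. If minimal agar gives clear, bacterium-dependent colour, keep it.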